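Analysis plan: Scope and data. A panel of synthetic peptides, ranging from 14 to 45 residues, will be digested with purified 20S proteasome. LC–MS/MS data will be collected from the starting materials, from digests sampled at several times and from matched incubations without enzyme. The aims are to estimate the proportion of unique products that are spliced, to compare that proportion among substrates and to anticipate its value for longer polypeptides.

A single pooled percentage would overstate splicing for long polypeptides and could make short substrates appear to have splice-prone sequences. Roughly half of products retaining a substrate end are spliced, compared with roughly 13% of internal products. Added length mostly supplies ordinary internal fragments, so the share tends to fall even as possible pairings multiply. We will therefore take six steps.

1. We will analyze the two-hour samples to limit product re-entry and remove anything detected without enzyme. Because digestion can turn synthesis impurities into apparent splices absent from those controls, we will also search starting materials for faulty precursors, especially deletions, and exclude products with matching junctions. Key products will require confirmation from an independent synthesis.
2. We will classify products as terminal when they contain the substrate's first or last residue, in either partner if spliced. All others will be internal, and ambiguous mappings will be flagged.
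3. For each substrate, we will report the spliced fraction of terminal products (T), the spliced fraction of internal products (I) and the terminal fraction of all unique products (w). The overall share equals wT + (1 − w)I. Substrates will be compared within each class.
4. Forecasts will take w from a pilot digest, with T = 0.5 and I = 0.13 until our own values exist. Assuming w = 0.1–0.3 near 40 residues gives about 17–24%.
5. Conclusions about splice-site preferences or protein degradation will rest on internal products. This may cost around 70% of spliced identifications, so long substrates will have priority.
6. We will plot w, T and I against length, expecting mainly w to change. If T or I drifts, we will use length-specific values. Uncertainty will come from resampling whole substrates.

The starting values rest on limited evidence, particularly beyond 35 residues, and the end mechanism is inferred. Our results will describe sequence diversity and will not estimate molar yield or HLA presentation.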